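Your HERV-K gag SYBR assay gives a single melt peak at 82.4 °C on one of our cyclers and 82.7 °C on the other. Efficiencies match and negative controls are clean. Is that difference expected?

Yes, a 0.3 °C difference between cyclers is normal and usually reflects small differences in temperature calibration, ramp rate or how the software calls the peak. With a single peak, matching efficiencies and clean negatives, you can carry on. Note the expected melt temperature for each machine, and keep samples you're comparing directly on the same one.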